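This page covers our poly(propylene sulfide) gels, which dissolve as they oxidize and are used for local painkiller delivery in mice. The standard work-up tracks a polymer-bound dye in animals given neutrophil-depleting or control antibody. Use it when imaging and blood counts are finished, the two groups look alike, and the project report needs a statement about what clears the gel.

1. Enter the neutrophil contribution as undetermined, because the few that evade antibody may provide sufficient oxidant.
2. Measure clearance in gp91phox-deficient mice against sex- and background-matched controls, because this disables the burst in every phagocyte.
3. After irradiation and stem cell transplantation, sample stable and newly fading gels to see which cells accompany the restart.
4. Credit functional neutrophils if the defect blocks clearance and their return coincides with its resumption. Word this cautiously, since macrophages are also affected and the approach comes from limited hyaluronic acid work.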